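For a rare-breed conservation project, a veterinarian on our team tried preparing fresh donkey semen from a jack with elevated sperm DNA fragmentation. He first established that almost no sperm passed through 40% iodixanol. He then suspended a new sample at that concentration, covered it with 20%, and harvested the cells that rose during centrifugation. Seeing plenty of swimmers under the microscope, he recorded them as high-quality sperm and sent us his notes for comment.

He has found a candidate cushion, but he still needs a density that rejects bad cells. A medium that floats nearly every sperm also floats the dead and fragmented ones, and visible swimmers say little about DNA.

Horse semen shows what is missing. Intact sperm are mostly lighter than 1.163 g/ml, equivalent to 30% iodixanol, whereas damaged sperm concentrate between 30% and 40%. Starting the cells in 30% sends the two groups in opposite directions.

We recommend combining one volume of gel-free semen, one of warm extender and two of 60% iodixanol. He should build three 2 ml layers, with 40% lowest, the sample next and 20% uppermost. After a room-temperature spin of 20 minutes at 1,000 × g, he should lift away the surface band and recover the 20%/30% interface.

The horse evidence is slim, and donkeys may differ. He should confirm his cushion on single layers spanning 20–60%, choosing the lowest at which passage plateaus. He should then score all bands against raw semen for DNA damage, viability, movement and shape, adjusting the lighter layers until they enclose the good population.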